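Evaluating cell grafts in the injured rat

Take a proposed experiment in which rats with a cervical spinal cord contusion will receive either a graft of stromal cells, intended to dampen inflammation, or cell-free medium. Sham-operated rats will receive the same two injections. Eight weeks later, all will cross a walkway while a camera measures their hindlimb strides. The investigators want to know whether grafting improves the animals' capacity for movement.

The graft targets inflammation, which can affect sensation as well as movement, and the only readout is how the rats choose to walk. Gait and capacity can part company. Female mice lacking Mir21 take shorter strides than wild types after 12 weeks of cervical compression, yet swim faster and stay longer on a rotating rod. Rats need not follow suit, but if they do, the walkway would rank the treatments backward.

Add one swim at the endpoint for all four groups, calculating speed from continuous swimming without wall contact. Compare strides at matched walking speed. Also count paw withdrawals to a von Frey filament, a calibrated bristle, at a force suitable for rats.

When swimming and gait agree, continue with gait. When they disagree and the shams share the stride difference, compare each group with its own shams. When they disagree only after injury, first try repeating gait and filament tests with a non-sedating analgesic and with vehicle, to probe for guarding against pain. In either kind of disagreement, report walking and swimming separately.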